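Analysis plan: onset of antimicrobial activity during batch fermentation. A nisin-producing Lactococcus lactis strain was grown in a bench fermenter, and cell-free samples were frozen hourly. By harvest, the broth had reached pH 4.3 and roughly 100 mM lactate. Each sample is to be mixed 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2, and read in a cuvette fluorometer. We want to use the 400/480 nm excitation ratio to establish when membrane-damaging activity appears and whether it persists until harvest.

Every sample will be titrated to pH 6.2 with NaOH before mixing. Acid accumulates alongside the product, and late samples could dim the reporter and erase its two excitation peaks despite the MES. Their ratios could then suggest either a false rise or a false loss of activity.

After 30 minutes of exposure, we will record 520 nm emission with excitation at 400, 440 and 480 nm. A cuvette is valid only if F440 < (F400 + F480)/2, confirming the trough between the peaks. This rule also covers time points that look inactive. Failures will have their pH checked and be repeated, while dim or marginal samples will receive a full excitation scan.

For valid cuvettes, R = F400/F480, and percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin). The references are sterile medium and 10 µg/mL nisin. Onset is the first time point at or below 50%.

Evidence for the spectral distortion is limited, so we will also scan cells exposed to raw and neutralized harvest samples to assess it in our system.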